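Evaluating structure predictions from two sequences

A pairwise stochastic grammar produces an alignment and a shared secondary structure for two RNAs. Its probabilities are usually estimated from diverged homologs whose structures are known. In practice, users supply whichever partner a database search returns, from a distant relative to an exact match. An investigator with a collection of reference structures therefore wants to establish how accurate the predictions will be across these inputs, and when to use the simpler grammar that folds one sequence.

An exact match contains no covariation, so it might seem bound to reproduce single-sequence performance. Yet the grammar also scores conservation. If paired positions were preferentially conserved in training, unchanged positions can count as evidence for pairing. Identical inputs present that evidence everywhere, including in loops. The expected result is a surplus of predicted pairs, with sensitivity unchanged and positive predictive value (PPV) reduced by something approaching ten percentage points.

To measure the effect, first estimate both grammars from the same training structures. Predict each target by itself, with its own copy, and with a diverged homolog, evaluating only the target each time.

Next, calculate sensitivity as correct pairs divided by reference pairs, and PPV as correct pairs divided by predicted pairs. Report both, since sensitivity cannot reveal the surplus. Their quotient, sensitivity/PPV, equals predicted pairs per reference pair. Overcalling appears as an increased quotient at steady sensitivity in the self-comparison. Sharply reduced sensitivity instead calls for an implementation check.

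Then examine the emission parameters:

R = P(base pair unchanged) / [P(first unpaired base unchanged) × P(second unpaired base unchanged)]

An R above one suggests that identity favors pairing, subject to the transition probabilities.

Finally, select partners deliberately. At about 55–80% identity, both measures may improve by around twenty points. Sensitivity benefits extend over roughly 40–90% and largely vanish above 90% or below 25%. Group reference cases by identity to locate your own model's range. Where only identical partners exist, use single-sequence folding and keep self-comparison as a control.

These expectations have narrow support, limited to one grammar decoded by its most probable parse on short RNAs. The mechanism is inferred, and a penalty for nearly identical partners is an extrapolation. Thermodynamic methods that ignore conservation, and models that adjust to evolutionary distance, need not behave this way.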